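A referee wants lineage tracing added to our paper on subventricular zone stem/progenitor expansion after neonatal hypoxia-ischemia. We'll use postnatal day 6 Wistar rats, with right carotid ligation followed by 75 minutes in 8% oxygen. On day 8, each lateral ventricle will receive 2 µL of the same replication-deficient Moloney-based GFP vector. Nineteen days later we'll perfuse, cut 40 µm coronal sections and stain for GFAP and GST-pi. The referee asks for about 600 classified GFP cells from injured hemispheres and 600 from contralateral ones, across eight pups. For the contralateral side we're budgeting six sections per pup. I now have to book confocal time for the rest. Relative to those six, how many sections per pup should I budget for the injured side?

The target is 75 classified cells per hemisphere per pup, so six contralateral sections imply about 12 or 13 cells per section. Progenitor expansion suggests that the injured side should yield more and need fewer sections. That follows, however, only if a larger progenitor pool produces more surviving GFP cells nineteen days after injection.

Equal vector volumes do not ensure this. A Moloney vector labels only accessible cells that divide during its short infectious life. At two days after injury, the proliferative response may still be developing while vulnerable progenitors are being lost. Swelling or altered ventricular size could also change access to the subventricular zone. Labeled descendants must then survive in damaged striatum and white matter, where tissue loss may leave less area to sample. A real expansion could therefore coexist with fewer countable cells per section.

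Vector silencing could reduce yield too, but nothing stated makes it specific to one side. Dense reactive GFAP staining may slow classification, although confocal stacks should resolve most cells. Neither changes the section budget as directly as the unknown ratio of surviving labeled cells between hemispheres. That ratio could fall either way, which makes booking fewer sections hard to justify, while surplus time is usually easier to release than extra time is to obtain.

Budget twelve injured-side sections per pup, twice the contralateral number, sampled systematically over the same rostrocaudal range. The doubling is a planning margin rather than a prediction of half the yield. Before the confocal sessions, count GFP cells on both sides of a few matched sections from two or three pups by ordinary epifluorescence, and adjust the booking to that ratio. Confidence is fairly high that fewer than six would be an unsafe budget, but low that all twelve will be needed.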